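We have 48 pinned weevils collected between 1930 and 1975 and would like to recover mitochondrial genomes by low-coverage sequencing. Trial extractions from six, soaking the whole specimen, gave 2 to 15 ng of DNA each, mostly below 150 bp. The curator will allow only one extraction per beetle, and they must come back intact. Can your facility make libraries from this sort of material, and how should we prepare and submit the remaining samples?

Yes, 2 to 15 ng of short fragments is normally enough for mitogenome skimming, though some specimens may fail. We'd use single-stranded, uniquely dual-indexed libraries without shearing. Send your six extracts first, so a pilot at 5 to 10 million read pairs each can test the method before you commit the other 42.

Then photograph each beetle, remove its labels, and soak it overnight in proteinase K buffer at 56°C, away from PCR products. Rinse in water, then ethanol, before drying. Use a silica purification designed for short fragments, since standard columns lose them, and include a blank per batch.

Elute in about 25 µl of low-EDTA buffer and quantify by Qubit. Keep half as insurance, and ship the rest frozen in low-bind tubes, with blanks, specimen IDs, collection years and concentrations.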